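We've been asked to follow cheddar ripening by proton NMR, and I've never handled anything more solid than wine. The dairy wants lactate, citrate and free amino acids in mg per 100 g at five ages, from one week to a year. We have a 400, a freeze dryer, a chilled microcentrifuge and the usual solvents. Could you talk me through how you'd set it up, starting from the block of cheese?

I'd make a water extract of freeze-dried cheese, which you can then treat much like wine.

- At each age, take three cores, discard the outer centimeter, grate and freeze, ideally at minus 80 °C.
- Freeze-dry about 5 g per core, weighing before and after, then grind.
- Vortex 100 mg with 1 mL water and 0.5 mL chloroform in compatible tubes. Spin at 12,000 g for 10 minutes at 4 °C and collect the upper layer. Extract twice more with water, pool and weigh.
- Pass some through a well-rinsed 3 kDa filter to remove protein and enzymes.
- Mix 480 µL with 120 µL of 0.5 M phosphate in D2O, pH 7.0, containing accurately known DSS at about 2.5 mM. Include EDTA, preferably deuterated, at about 10 mM final, because calcium broadens citrate.
- Run a 1D NOESY with presaturation, 128 scans and about 20 seconds between scans.

Integrate lactate at 1.33 ppm, allowing for threonine, and citrate around 2.6 ppm. Amino acids will need peak fitting at 400 MHz.

Multiply extract concentration (mM, corrected for dilution) by extract volume (mL) and molar mass, then divide by ten times the equivalent fresh weight (g) for mg per 100 g.

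Check spike recovery on mild and mature shop cheddar first. The scarcer amino acids at one week may need HPLC.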